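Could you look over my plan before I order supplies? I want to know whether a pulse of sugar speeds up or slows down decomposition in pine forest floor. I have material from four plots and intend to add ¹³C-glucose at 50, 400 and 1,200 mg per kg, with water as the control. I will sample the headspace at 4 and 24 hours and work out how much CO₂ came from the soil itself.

Add 99 atom% ¹⁵NH₄Cl to your order, because you also need gross nitrogen mineralisation. Sugar-fed microbes may respire less native carbon even while releasing several times more nitrogen from organic matter. Your headspace samples would then suggest a slowdown that may never have happened.

For each gas jar, prepare three extraction jars with identical treatment and moisture. Mix in only about 3 mg labelled N per kg, since extra nitrogen can weaken the response. Harvest one immediately and the others with your gas samples. Shake 10 g in 50 mL of 1 M KCl for an hour, filter, and diffuse with MgO onto acid traps for about three days.

From ammonium-N per kg, M, and its ¹⁵N atom% excess, E, the gross rate over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). Try your top dose first, and harvest sooner if ammonium runs out.

Subtract the controls from each flux. Matching signs support a change in decomposition. Lower respiration with higher mineralisation should be reported as decoupling, which suggests faster breakdown without proving it.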